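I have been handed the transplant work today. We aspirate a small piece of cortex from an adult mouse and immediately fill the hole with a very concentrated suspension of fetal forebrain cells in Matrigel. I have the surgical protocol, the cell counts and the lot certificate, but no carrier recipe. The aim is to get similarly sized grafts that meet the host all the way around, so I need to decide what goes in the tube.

Most people would start with half Matrigel, to clear the 3-4 mg/mL firm-gel guideline. Here, though, even a quarter or a third can give erratic grafts with border gaps, so extra buys me no safety. I will use 1 part cold Matrigel to 4 parts medium, roughly 2 mg/mL, which should set in the cavity within 10-30 minutes. Going to 1:5 may improve vessel density but cost graft size. Labs report mixed outcomes, so I will pilot 1:3, 1:4 and 1:5 and compare area, gaps and vessels at two weeks.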